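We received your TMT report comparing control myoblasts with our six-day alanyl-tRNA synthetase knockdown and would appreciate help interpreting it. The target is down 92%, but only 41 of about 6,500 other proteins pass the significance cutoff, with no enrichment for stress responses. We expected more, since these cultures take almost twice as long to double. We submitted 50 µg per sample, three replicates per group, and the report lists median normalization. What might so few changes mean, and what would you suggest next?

Your cells may be making most proteins more slowly while keeping their proportions similar. Equal loading and median normalization hide uniform changes, and slower growth can offset slower synthesis. Even a severe slowdown need not trigger a stress response. TMT ratio compression and having three replicates also limit detection of modest differences.

I would measure synthesis directly at days three and six. Pulse with 1 µM puromycin for 30 minutes, then blot equal cell numbers with anti-puromycin, including a cycloheximide control. Match confluence and record protein yield per cell.

Meanwhile, run ranked gene set enrichment on all 6,500 proteins, looking for coordinated shifts in ATF4 targets, ribosomal proteins and differentiation markers.

If incorporation falls, pulsed SILAC can identify the proteins most affected. Before calling your 41 changes specific, check whether six days of cycloheximide, titrated to the same slowdown, reproduces them. If incorporation holds up, residual enzyme may suffice, so check EdU incorporation and cell death to explain the slower growth.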